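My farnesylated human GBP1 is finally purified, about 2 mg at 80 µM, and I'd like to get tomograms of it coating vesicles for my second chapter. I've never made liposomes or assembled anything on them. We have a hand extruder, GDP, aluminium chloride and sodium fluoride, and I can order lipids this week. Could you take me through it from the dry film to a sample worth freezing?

Order brain polar lipid extract. With Folch fraction I, GBP1 tends to form free polymers instead of coats, though this varies between labs, so check your batch by stain. Dry 1 mg of polar extract from chloroform in glass under nitrogen, then under vacuum for two hours. Hydrate for 30 minutes in 0.5 ml of 50 mM HEPES pH 7.4, 150 mM NaCl and 5 mM MgCl2. Vortex, freeze and thaw five times, and extrude 21 times through 100 nm pores.

Mix 10 µM GBP1 with 1 mg/ml liposomes, 10 mM NaF and 300 µM AlCl3. Add 1 mM GDP last, since GBP1 activated without membranes polymerises on itself. Incubate for 30 minutes at room temperature.

Check by negative stain against a control without GDP, looking for a fringe about 30 nm deep rather than free 60 nm discs. If coverage is patchy, try 20 µM protein. Once coated, add 10 nm gold fiducials and plunge 3 to 4 µl on glow-discharged holey carbon.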